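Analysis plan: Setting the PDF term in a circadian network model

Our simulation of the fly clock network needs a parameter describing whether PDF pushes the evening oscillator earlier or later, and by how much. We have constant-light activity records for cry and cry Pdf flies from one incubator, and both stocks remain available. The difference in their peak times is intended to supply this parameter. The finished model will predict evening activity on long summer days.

The parameter will stay unset until we know whether the genotype difference survives a change in brightness. Without CRY and PDF, activity can lag controls by hours under dim light and lead them under bright light, while controls stay nearly fixed. Fitting the existing records alone could build the wrong sign into every summer prediction.

1. We will collect new records at approximately 30, 300 and 1,000 lux, read at tube position, using about 30 flies per genotype per level. Entrainment and temperature will be constant across groups. Lamp type and, where possible, irradiance will be logged.
2. Recordings will span nine days, but the model will receive day-two acrophases, meaning the peaks of cosines fitted to individual flies. Mutant rhythms decay after four or five cycles and cannot support a long regression.
3. Each condition will carry its rhythmic fraction and period. Mutant periods are roughly two hours shorter, so the model must allow for drift already present on day two.
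4. From circular means, we will compute D = ((mutant − control + 12) mod 24) − 12 at each level. A bootstrap over flies will give intervals for changes in D between levels. Changes approaching twelve hours have no clear direction and will require intermediate intensities.
5. The entire series will be repeated, because runs can disagree by a few hours.

A general direction will be assigned only if D keeps its sign throughout. If D changes with intensity, the model must reproduce that dependence, and predictions will be restricted to the tested lighting. The mechanism is unsettled and prior evidence is limited, so only our own series will supply values.

Finally, D describes activity. Assigning it to the oscillator will require measuring PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons. PER in double mutants may cycle weakly without following behavior.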